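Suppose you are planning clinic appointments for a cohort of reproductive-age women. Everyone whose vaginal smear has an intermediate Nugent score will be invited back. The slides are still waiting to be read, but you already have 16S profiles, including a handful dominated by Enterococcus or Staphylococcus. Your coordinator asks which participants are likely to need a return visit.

Pencil that handful in as most likely scoring 0–3, and keep some spare appointments. You might have awarded four points for missing lactobacilli and booked them all, but scarce Lactobacillus reads do not reliably raise a score based on cell counts. So group the profiles by subtype, provisionally by dominant taxon, and forecast from how each group's paired smears score. For these two groups, low is commonest, although that does not establish health. The evidence is sparse and comes from nonpregnant US women, so check it against blinded readings before sending invitations.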